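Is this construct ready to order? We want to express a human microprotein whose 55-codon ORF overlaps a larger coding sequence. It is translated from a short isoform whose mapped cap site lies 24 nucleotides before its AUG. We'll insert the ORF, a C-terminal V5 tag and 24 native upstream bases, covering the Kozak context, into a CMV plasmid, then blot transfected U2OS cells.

Lifting a reading frame out of a larger gene raises the question of what gets left behind, because use of a start site can depend on distant sequence. For unknown reasons, an internal ORF deprived of a long native leader can be scanned past and give no detectable protein, even though competing AUGs were removed too. Such a leader's benefit can show with plasmids, dwindle with mRNA delivery and reverse in extracts.

For that to mislead you, however, some native leader has to be missing. Your isoform has only 24 nucleotides ahead of the start, and your insert contains them all. Sequence farther up the gene isn't part of the message that makes this protein, so there is nothing to restore. Order the construct as designed, and transfect and blot as usual.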